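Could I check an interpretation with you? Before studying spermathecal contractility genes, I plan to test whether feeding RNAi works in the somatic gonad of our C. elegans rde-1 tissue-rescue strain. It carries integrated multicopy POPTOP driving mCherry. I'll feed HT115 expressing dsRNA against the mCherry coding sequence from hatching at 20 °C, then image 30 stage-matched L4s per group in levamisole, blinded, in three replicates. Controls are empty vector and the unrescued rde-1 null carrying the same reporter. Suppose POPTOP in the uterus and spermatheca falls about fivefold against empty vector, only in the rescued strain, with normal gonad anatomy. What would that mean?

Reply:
The interpretation depends on whether anything besides RNAi within those cells could dim the reporter in that pattern. POPTOP reports POP-1 and β-catenin activity, so weaker Wnt signalling, altered cell fates or younger animals could all lower it. Your dsRNA targets mCherry itself, though, and has no evident route to the Wnt pathway. With matched stages and normal anatomy, a fivefold loss is very hard to explain developmentally.

The multicopy array deserves a thought, because repetitive transgenes are prone to silencing, and restoring RDE-1 could change their baseline expression. Plasmid sequences shared between a feeding vector and an array can also provoke silencing. However, you are comparing each strain with itself on empty vector, which holds the array, genotype, bacteria and vector backbone constant. What differs is the mCherry insert, and the unresponsive null shows that its effect requires the rescue.

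Could silencing happen in another tissue and merely show up in the gonad? Ingested dsRNA does travel between cells, but the receiving cell generally needs its own RDE-1 to use it, and mCherry stays in the cell that makes it. Dimming in the uterus and spermatheca therefore points to functional RDE-1 there or in their precursors. The rescue could also be active elsewhere, but that concerns exclusivity, which is a separate claim from the one you are testing. As for the remaining fifth of the signal, mCherry is stable and feeding RNAi is seldom complete, so some residue is expected.

I would read that result just as you hope to: feeding RNAi works in the somatic gonad of your rescued strain, including the spermatheca, by L4, and it depends on the restored rde-1. I would be quite confident of that. Individual contractility genes will be knocked down to their own extents, so fivefold describes this reporter only. Your controls already cover the credible alternatives, so run the test as designed and, given that outcome, move on to your candidates.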